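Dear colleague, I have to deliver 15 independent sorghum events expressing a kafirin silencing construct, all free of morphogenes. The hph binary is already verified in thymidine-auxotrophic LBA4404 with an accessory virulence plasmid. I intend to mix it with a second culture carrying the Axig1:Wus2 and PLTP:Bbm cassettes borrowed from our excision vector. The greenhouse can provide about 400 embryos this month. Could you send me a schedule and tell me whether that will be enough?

It should be, provided you first switch to PLTP:Wus2 with PLTP:Bbm. In your excision vector, WUS acts where it is made. With separate cultures, it must reach adjoining cells holding only the kafirin construct, and weak Axig1 expression may leave you without a single event. That explanation is likely but rests on little direct evidence, so confirm shoot formation in your first batch.

Bring each culture to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet. Combine them 9:1, kafirin to morphogene, and infect 1.5–2 mm embryos for five minutes, with unmixed controls. Co-cultivate for seven days in darkness at 24°C, rest for seven days, mature on 20 mg/L hygromycin and root without selection.

Screen by PCR. Up to a fifth of plants may be escapes, and roughly a third to a half of the positives may carry morphogenes. Discard these, and separate sibling events by junction PCR.

Budget 15 ÷ 0.10 × 2 = 300 embryos. Your construct may yield less than a reporter would, so revise that rate as results arrive.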